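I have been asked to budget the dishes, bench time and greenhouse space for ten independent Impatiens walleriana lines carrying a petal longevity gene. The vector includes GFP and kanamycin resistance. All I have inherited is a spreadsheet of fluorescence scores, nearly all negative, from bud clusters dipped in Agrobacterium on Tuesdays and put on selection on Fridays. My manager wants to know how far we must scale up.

Scaling from those scores would multiply a timing mistake. Three days of co-culture barely transforms this tissue, which needs six or seven. I will schedule six, dark and at 24°C, using filter paper moistened with just 40 µL of inoculation medium per 100 mm dish, without agar. That should keep overgrowth down for the whole wait. Roughly three clusters in ten may fluoresce, but fewer will yield confirmed lines. The basis for that estimate is slim, so I will pilot six days beside three and budget from verified independent plants.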